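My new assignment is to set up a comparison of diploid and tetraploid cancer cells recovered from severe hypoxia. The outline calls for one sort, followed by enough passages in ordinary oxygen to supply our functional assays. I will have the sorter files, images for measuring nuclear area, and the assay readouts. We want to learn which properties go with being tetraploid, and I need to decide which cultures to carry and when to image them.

My main need is a baseline that will hold until assay day. I can't count on the exposed diploids for that. In one Ewing sarcoma line, they leave the sorter with normal nuclei and have enlarged, tetraploid-looking ones 6–10 passages later, while never-hypoxic diploids stay put. Measured against each other, two enlarged fractions would both look ordinary.

First, I will sort an unexposed culture too, giving me diploids and tetraploids with each history. I need a cell cycle reporter alongside the DNA dye, since the dye alone confuses diploid G2/M with tetraploid G1.

Next, I will measure nuclear area in all four against the parental line, once just after sorting and once at the assay passage. The never-exposed diploids, split equally often, will be my reference.

Then I will set each fraction beside its own early numbers to see which moved, making sure the reference hasn't. Enlargement in the exposed diploids will call for a DNA content measurement.

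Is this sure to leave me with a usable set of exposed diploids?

No. It reveals the drift but does nothing to prevent it. The cause is unknown: hypoxia might leave a lasting change, or a few polyploid cells might slip through the gate and take over. Working straight after sorting is the first thing to try, but the onset isn't established and cells could drift during a long assay. I would still verify ploidy at use. Whether our line drifts at all is something my two measurements must tell me.

I will also assay the unexposed tetraploids before crediting anything to ploidy alone, because my main comparison changes exposure too.

I will make the call on assay day. Two stable diploid fractions mean I proceed with the unexposed reference. Two shifted ones mean I examine culture, sorting and imaging. If just the exposed diploids have enlarged, I stop using them as a diploid control.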